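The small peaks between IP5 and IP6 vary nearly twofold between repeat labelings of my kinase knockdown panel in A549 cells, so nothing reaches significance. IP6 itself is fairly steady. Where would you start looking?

I'd start with the raw counts and integration in the runs you already have. Small peaks on the tail of IP5 can easily vary twofold through baseline and boundary choices while IP6 barely moves. Overlay the traces, align them on IP5 and IP6, and reintegrate against a local baseline, expressing each peak relative to IP6. If the peaks are only a few times background, recount those vials for ten minutes each and use two to three times more label or cells next time. If they span only two or three fractions, halve the fraction size and flatten the gradient there.

Integrate 5PP-IP4 separately from the earlier peak of I(2,3,4,5,6)P5 or its enantiomer, checking their positions on your gradient with standards. If your panel includes IP6Ks, their loss can lower 5PP-IP4 while raising that IP5, so pooling hides the effect and a shifting boundary adds scatter. An unidentified species may also coelute with 5PP-IP4 and blunt its fall.

Extraction is my next suspect. That region can contain PP-IP4 isomers, which break down in warm acid or during slow harvesting while IP6 survives. Quench each dish immediately in ice-cold 1 M perchloric acid, keep extraction to a fixed 10 to 15 minutes, and neutralize promptly with EDTA present.

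Third comes the state of the cells, since pyrophosphates turn over much faster than IP6. Fix the seeding density, serum lot, labeling duration and time since the last feed, and measure knockdown in a parallel well each time.

To separate these, label three control dishes together, making one large enough to inject its extract twice. Disagreement between those injections points to chromatography or counting, while disagreement only between dishes points to harvesting. If everything agrees, the variation arises between labeling days.

In that case, your existing data may be usable. Provided each labeling included a control, analyze the log ratios with labeling day as a block and use Dunnett's test against the control. This removes shifts shared by a whole batch.

If the scatter persists, take your best two or three knockdowns to five or six fresh replicates, since triplicates will miss modest effects at this noise level. For peaks that remain unresolved, CE-MS with internal standards is the better route.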